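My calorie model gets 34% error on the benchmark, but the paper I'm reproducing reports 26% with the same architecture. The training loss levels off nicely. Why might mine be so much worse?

My best bet is a difference in evaluation or pretraining. A flat training loss only shows that optimisation has settled, so I'd check these in order:

- You may be computing a different percentage. Many calorie papers report mean absolute error divided by mean true calories. Averaging each dish's percentage error usually gives a higher figure, because a 30 kcal miss on a 20 kcal salad counts as 150%. Score your existing predictions both ways.
- Your starting weights may be weaker. The same architecture can perform very differently when trained from scratch, from ImageNet or from a huge private dataset. Match their checkpoint if possible, and freeze or unfreeze the backbone as they did.
- Your data may differ. Match the official split, exclusions, camera views and frame sampling, and check whether their result used depth or extra targets such as mass and macronutrients.
- You may be scoring against bad labels that they fixed or dropped. Even in an official benchmark, a few hugely inflated ingredient weights can add several points. Check every split for impossible portions and ingredients that don't sum to their totals. Correct only what photos or records justify, recompute calories and report scores against both original and corrected labels.
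- Your preprocessing may hide portion size. Random resized crops change the apparent amount of food while the label stays fixed. Try only flips and rotations, with their resolution and the checkpoint's normalisation.
- Your training may have overfitted or stalled. Score the training and validation sets in evaluation mode with the same metric. Much lower training error calls for weight decay or early stopping, while high error on both suggests revisiting the learning rate and its schedule.

The quickest way to separate these is to run the authors' weights or predictions, if released, through your evaluation. Getting about 34% points to your scoring or test data, while 26% points to training. Also look at your 20 worst dishes, though a large miss alone never justifies dropping one.

If the gap survives, run three seeds to measure the spread and ask the authors for their configuration and scoring script. If their pretraining is private, 26% may be out of reach, and it is reasonable to report your own baseline with that difference stated.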